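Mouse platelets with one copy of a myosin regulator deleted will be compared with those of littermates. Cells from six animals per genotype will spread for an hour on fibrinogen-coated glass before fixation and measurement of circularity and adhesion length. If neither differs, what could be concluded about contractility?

Model answer: The design infers activity from a completed structure. Where modest activity suffices for completion, large deficits leave no trace. Thus strong stress hides the slower stress granule assembly of drug-treated prostate cancer cells depleted of androgen receptor, probably by overriding the receptor's supporting role.

Platelet shape apparently needs little myosin activity, since it can survive a halving of force by blebbistatin. This mutant may behave likewise, so only normal morphology would be established.

Mild myosin inhibition loosens molecular packing with little change in adhesion length. I would therefore measure vinculin nanocluster area and density by STORM, and actin intensity per bundle width and myosin IIA cluster intensity by STED. Larger, sparser clusters and lower intensities would suggest weakness. Because these indicators are unvalidated for this mutant, I would include wild-type platelets with 3 µM blebbistatin and verify force on microposts.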